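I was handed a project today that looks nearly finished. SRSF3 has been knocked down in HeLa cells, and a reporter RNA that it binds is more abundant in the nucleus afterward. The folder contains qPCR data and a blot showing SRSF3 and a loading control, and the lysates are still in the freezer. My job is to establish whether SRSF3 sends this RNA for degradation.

These measurements come from cells that have spent days short of SRSF3, so they reflect everything that changed during that time. In HeLa, that includes losing RBM7, ZCCHC8 and MTR4, the exosome adaptor NEXT. Losing MTR4 can by itself raise an intronless reporter about as much as losing SRSF3, so this might explain my whole effect, binding notwithstanding. The evidence for co-depletion rests on westerns, and its extent and mechanism are uncertain, so I need to examine my own samples.

1. The blot matters most. I will probe all samples for SRSF3, the three NEXT subunits, RRP40 and a loading control. Any partner knockdowns get the same panel, because these proteins depend on one another.

2. I will run diluted control lysate alongside, so that a weak antibody cannot make a partial loss look total.

3. For any partner that drops, I will examine mRNA abundance and splicing. Normal mRNA will not overrule a reduced protein band.

4. I will try independent SRSF3 siRNAs and compare SRSF1 and SRSF7 knockdowns, which should spare NEXT. This tests specificity but leaves directness open.

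5. I will measure a promoter upstream transcript beside the reporter in nuclear RNA, with RRP40 knockdown as my positive control. If both rise, I will suspect a general defect.

6. I will restore the missing partners and reblot the entire complex. Adding MTR4 alone may leave the other two low, so a failed rescue would only exclude MTR4 loss as the sole cause.

7. I will mutate the reporter's SRSF3 sites and follow decay in undepleted cells, sampling nucleus and cytoplasm because export may change too.

A nonadditive double knockdown with the exosome would offer no shortcut, since both explanations predict it. Recruitment remains plausible because SRSF3 associates with RBM7 and the exosome. If partners and control substrate stay level, I can consider this confound unlikely. Otherwise, I will write that SRSF3 promotes turnover directly or indirectly, and name NEXT loss as a possible route.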